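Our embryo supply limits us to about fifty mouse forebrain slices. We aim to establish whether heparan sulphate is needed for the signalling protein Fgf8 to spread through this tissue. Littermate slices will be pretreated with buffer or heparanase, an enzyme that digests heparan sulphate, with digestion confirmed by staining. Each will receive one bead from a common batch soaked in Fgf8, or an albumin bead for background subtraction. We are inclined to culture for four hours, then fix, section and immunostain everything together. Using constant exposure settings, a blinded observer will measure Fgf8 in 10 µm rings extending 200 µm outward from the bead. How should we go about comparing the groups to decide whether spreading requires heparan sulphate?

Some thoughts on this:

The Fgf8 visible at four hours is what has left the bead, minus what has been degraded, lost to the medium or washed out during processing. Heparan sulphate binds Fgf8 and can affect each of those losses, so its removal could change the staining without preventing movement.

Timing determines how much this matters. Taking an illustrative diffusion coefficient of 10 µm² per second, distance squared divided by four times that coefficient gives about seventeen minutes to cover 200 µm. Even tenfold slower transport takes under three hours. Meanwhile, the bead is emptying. Does it empty at the same rate in digested and intact slices? Identical soaking fixes the starting load, but subsequent release and survival may depend on the surrounding matrix, which is exactly what the treatment changes. A weak late gradient could then reflect a weaker source.

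Whether this matters within four hours is something only experiment can show, and the findings so far rest on little data. Beads in digested tissue can fall to around half their signal while control beads change little, and an initially strong gradient can almost disappear. The bead therefore needs its own measurement, from a narrow band inside its rim, imaged below saturation. That reading shows when comparison is fair, but dividing by it would not reconstruct the earlier supply.

Spread forty-eight slices across both pretreatments and fixation at one, two and four hours, with six Fgf8 and two albumin beads per combination. Compare bead signals first, and judge spreading from profile area and decay at the times when they match. An early window is likely to exist, although these slices must confirm it.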